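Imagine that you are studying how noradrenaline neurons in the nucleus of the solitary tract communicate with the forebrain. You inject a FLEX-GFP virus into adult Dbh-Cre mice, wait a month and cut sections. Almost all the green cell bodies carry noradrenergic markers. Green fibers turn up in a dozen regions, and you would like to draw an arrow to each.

Before you draw anything, ask whose axons those are. Your virus also entered the neighboring neurons, and dependence on Cre is imperfect. A handful of those neighbors can turn green and project a long way. They hardly affect your cell body count, yet if their axons gather in one place, they could earn an arrow of their own.

So take the identity test out to all twelve regions. For serotonin axons, you would stain for serotonin and its transporter. Here, you pair GFP with dopamine beta-hydroxylase. Step through a confocal stack and watch whether the marker travels with the green fiber, because one bright intersection may be two different axons. Draw your arrow only where the green terminals pass that test.

Next, divide double-labeled length by all green length, region by region and mouse by mouse. Call the leftovers unconfirmed, since antibodies miss some real fibers.

I cannot give you a dependable leak rate for this pathway. Injecting Cre-negative littermates will help you gauge it, but only staining the axon identifies the fiber in front of you.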